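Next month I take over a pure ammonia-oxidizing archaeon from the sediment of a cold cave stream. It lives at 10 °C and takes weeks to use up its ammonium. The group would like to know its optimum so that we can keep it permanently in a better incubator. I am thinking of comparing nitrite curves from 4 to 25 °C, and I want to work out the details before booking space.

We want a temperature that works indefinitely, and one set of curves can't establish that. A cold-adapted soil archaeon in pure liquid culture can produce nitrite fastest at a temperature where it then slows transfer after transfer, and it can nearly stop after one transfer a few degrees higher. Whether a cave isolate does likewise is unsettled, so I'll treat my first ranking as provisional.

First, I'll inoculate triplicates from one culture at 4, 10, 13, 16, 19, 22 and 25 °C, dark and unshaken, in our usual medium with 1 mM ammonium. The coldest bottles need a year or more of shelf space and might still not finish.

Second, I'll measure nitrite colorimetrically, plot its natural logarithm against time, and take the slope of the straight section.

Third comes the part that decides the answer. I'll repeatedly transfer the fastest set and its warmer neighbour, each staying in its own incubator. My starting recipe is 20% v/v taken at 600–700 μM nitrite, for three passages in all. I shouldn't stop at two, because a decline can continue beyond the second.

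Fourth, I'll line up the slopes by passage and reject any temperature where they keep sinking, then try the next one down.

What if the trend is doubtful? Slowly accumulating heat damage is one possible cause, but I could also lose a good temperature by transferring warm cultures later in growth or sampling clumps unevenly. I'd run well-mixed triplicates at the apparent optimum and at 10 °C, with matched nitrite and dilution. Slowing only in the warm set sends me cooler. Slowing in both sends me to the medium and my handling. Steady rates in both call for one confirming passage.

The stock stays at 10 °C while this runs. Afterwards I'll move it to the fastest temperature that has kept its rate through the transfers.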